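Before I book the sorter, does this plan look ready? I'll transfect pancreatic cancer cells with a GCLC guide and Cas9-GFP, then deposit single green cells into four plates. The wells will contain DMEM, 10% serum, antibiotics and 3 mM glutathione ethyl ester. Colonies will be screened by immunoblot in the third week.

One ingredient is being trusted because of its design. A precursor meant to enter cells and release a missing metabolite helps only if delivery and conversion outpace loss, and that depends on the cell. Your ester is the sole support for the knockouts, so if it falls short, the survivors will mostly express GCLC and the editing will seem poor.

In GCLC-null pancreatic cells, even 3 mM ester can fail to restore glutathione. Adding a ferroptosis blocker is unlikely to be enough, as death can be mainly apoptotic. Sort into 3 mM fresh, plain reduced glutathione plus 100 µM β-mercaptoethanol, and keep both thereafter, since glutathione alone can sustain short growth with almost no cloning.

Not every lab gets the same result, so put the ester in one plate and the combination in three. Compare confirmed null colonies per plate, because intracellular glutathione can stay low even in a medium that works.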